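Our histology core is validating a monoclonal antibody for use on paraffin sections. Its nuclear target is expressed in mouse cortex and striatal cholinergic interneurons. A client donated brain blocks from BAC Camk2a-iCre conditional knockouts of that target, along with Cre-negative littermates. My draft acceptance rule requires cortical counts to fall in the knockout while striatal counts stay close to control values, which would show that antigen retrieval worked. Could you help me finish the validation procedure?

Change the striatal requirement first, because it could make you reject a good antibody. This Cre line reaches beyond projection neurons into approximately 80% of striatal cholinergic interneurons. If they supply nearly all the striatal signal and the allele deletes efficiently, a specific antibody should detect some 80–90% fewer nuclei there.

1. Get the full strain designation from the client. This expectation does not automatically apply to other Camk2a drivers.
2. Double-label control sections with the candidate and an established choline acetyltransferase (ChAT) antibody. Record what proportion of target-positive cells are cholinergic, calling it f, and what proportion of cholinergic cells carry the target.
3. Request tissue from the driver crossed to a Cre reporter. Stain for ChAT and record the proportion of those cells with reporter, calling it r. CaMKIIα staining is no substitute, since deletion persists after Cre expression ends.
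4. Set the provisional knockout-to-control ratio at 1 − f × r. For illustration, f = 1 and r = 0.8 give 0.2. The calculation presumes that preexisting protein has decayed and noncholinergic cells keep the gene.
5. Mount anatomically matched sections of both genotypes on the same slides and measure positive nuclei per square millimeter. Allow for the target recombining more or less readily than the reporter.
6. Measure ChAT cell density on its own. A normal complement of cells with mostly empty nuclei supports true deletion. Fewer cells could mean death or marker downregulation, which would weaken the specificity test.

Judge retrieval using the Cre-negative sections and an unrelated nuclear antigen in each block. Avoid making 80–90% a rigid pass mark, as it has been little tested across genes, ages and striatal regions. An independent antibody can help resolve a mismatch.

Finally, tell the client about any interneuron loss of the target. They would need selective deletion or local rescue before assigning a phenotype to cortex.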